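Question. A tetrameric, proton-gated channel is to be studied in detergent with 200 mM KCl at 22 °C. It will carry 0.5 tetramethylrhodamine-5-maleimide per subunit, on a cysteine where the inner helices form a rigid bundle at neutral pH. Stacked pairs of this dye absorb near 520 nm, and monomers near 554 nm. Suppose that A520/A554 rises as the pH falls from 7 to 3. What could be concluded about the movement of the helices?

Model answer. The measurement counts correctly aligned pairs, whereas the question concerns the distance between their anchors. These quantities can be expected to agree when the partners rotate freely. If the anchors hold them stiffly, a compact arrangement may yield few pairs, and a wider, more pliable one may yield many.

This dye sits almost directly on the helix. In the closed bundle it probably cannot turn flat against its neighbour, while an open, looser bundle would allow that. The rise is thus compatible with helices moving apart. Reading it as acid-induced constriction could reverse the gating model. Nor does it prove opening, since the inverted trend is known from a single site and its mechanism is unproven.

The defensible conclusion is that the dyes' state changes with pH. Stacking reflects orientational freedom as well as nearness, so the ratio is only an empirical marker.

To establish direction, measure anisotropy over the same range, alongside protein with 0.05–0.1 dye per subunit. Transfer between identical dyes depolarizes the emission of the heavily labelled channel, and separation relieves this depolarization. The sparse sample tests for direct effects on the dye, and lifetime measurements test for quenching. Conclude that the helices separate if heavy-label anisotropy rises towards a steady sparse value while mean lifetimes remain constant.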